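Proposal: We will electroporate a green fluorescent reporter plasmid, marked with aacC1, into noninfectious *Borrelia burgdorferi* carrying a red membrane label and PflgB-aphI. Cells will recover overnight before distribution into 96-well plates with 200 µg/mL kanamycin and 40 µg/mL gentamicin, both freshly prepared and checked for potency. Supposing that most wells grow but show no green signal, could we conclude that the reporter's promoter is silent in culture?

Review: Spoiled antibiotic is the obvious worry, but your potency check disposes of it. I am more concerned that an already engineered strain is being treated as blank for a property that nobody has measured in it.

Parts installed for one job can bring other activities, whose effects are then blamed on the experiment. In yeast, a standard plasmid carries a transfer RNA gene beside its marker that reportedly hinders incorporation of a cross-linking amino acid, possibly by misreading the target codon. Real protein contacts can then look absent.

Your passenger is the kanamycin cassette. If it also protects against the second drug, dark wells may hold cells that never received the reporter, and you would dismiss a working promoter.

This cassette can indeed raise the minimum inhibitory concentration (MIC) of gentamicin from about 20 to 80 µg/mL, possibly because its enzyme acts weakly on that drug. Untransformed cells can therefore grow at 40. Please keep kanamycin at 200 µg/mL and use at least 80 µg/mL gentamicin. Before electroporating, titrate the red parent beside unmarked and aacC1 strains, and choose a dose at or above the parent's MIC but well below the resistant strain's. Carry a no-DNA control throughout, and confirm the plasmid by PCR before interpreting any dark culture.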